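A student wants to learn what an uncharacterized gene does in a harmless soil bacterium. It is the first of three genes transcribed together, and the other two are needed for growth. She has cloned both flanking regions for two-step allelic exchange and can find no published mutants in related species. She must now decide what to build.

Question 1: Why might an in-frame deletion fail?

It can remove an internal promoter or destabilize the transcript, depriving cells of essential downstream products.

Question 2: What should she build alongside it?

She should replace the gene with a resistance cassette that has its own promoter, follows the operon's direction, lacks a terminator, and spares the next gene's translation signals.

Question 3: Which mutant should she keep?

She should prefer the deletion if it is recoverable with normal downstream expression. Otherwise, she should keep the replacement, cassette included, and measure downstream transcripts, because promoter rescue remains an inference.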